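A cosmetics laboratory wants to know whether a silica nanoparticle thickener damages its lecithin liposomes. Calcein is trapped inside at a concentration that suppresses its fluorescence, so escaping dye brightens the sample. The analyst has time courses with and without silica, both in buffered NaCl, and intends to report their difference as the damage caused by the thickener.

Write release as B + S + P + J, representing background, salt, particles and their joint effect. The saline blank contains B + S, so subtraction leaves P + J, however flat that blank is.

To isolate P, repeat both samples with sucrose replacing NaCl, matching internal osmolarity and keeping buffer, pH and dose fixed. Provided sucrose is inert, their difference gives P. Subtracting this from the saline difference gives J.

For citrate-stabilised gold on phosphocholine vesicles, J can account for nearly all leakage. Silica may differ, so measure both terms before blaming it alone.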